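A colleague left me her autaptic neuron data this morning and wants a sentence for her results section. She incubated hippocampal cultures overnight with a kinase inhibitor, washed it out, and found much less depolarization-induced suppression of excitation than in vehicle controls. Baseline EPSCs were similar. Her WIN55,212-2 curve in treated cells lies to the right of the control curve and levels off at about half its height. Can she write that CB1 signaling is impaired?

My first thought is whether WIN is a sensitive enough probe. It can look entirely normal while endocannabinoid signaling is nearly gone, probably because such an efficacious agonist gets by on a small share of the receptors. With overlapping curves, I would ask her for 2-AG and the partial agonist THC before clearing CB1. Findings on that are mixed across labs, so I would have to check it in her cultures.

Her curves are well apart, though. Whatever reserve these terminals have, it has not hidden the deficit, and I can read the result at face value.

I will convert each response to 100 × (1 − drug amplitude/baseline amplitude), fit logistic curves, and compare EC50 and maximum between groups. If the confidence intervals support what the plot shows, she can write, "Treatment reduced CB1-mediated inhibition of excitatory transmission." I will keep the wording to function, because these currents neither count receptors nor show that only CB1 is affected. That sentence requires no new recordings.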